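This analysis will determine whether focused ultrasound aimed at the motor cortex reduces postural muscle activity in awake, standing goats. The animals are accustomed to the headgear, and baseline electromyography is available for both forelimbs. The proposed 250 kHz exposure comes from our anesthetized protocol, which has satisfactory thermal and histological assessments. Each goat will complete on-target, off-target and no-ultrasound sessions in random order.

Only recordings at individually tolerated intensities will be analyzed, because tissue-safe exposures can provoke movements that obscure suppression. Beforehand, each goat will receive ten-second test sonications, with intensity lowered until head shaking and sudden movement cease. We provisionally expect about a third of the anesthetized setting, although this estimate comes from limited sheep evidence and requires checking in goats. Each final intensity will be recorded and matched off target. We will express rectified amplitude in 30-second segments as percentage change from baseline, seeking a reversible contralateral decrease absent from controls.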